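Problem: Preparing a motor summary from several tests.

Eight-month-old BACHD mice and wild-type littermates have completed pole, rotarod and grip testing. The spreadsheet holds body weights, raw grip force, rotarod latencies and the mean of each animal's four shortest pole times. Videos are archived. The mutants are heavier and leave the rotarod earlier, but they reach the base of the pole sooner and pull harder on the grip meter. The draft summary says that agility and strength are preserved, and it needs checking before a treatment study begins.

The telling detail is that the early finishers on the pole are also the early fallers on the rotarod. That combination fits impaired BACHD mice, which can descend faster than wild-types from 2 to 12 months. Sliding, poor braking and urgency to get down are possible but untested causes. Short times alone cannot support a claim of preserved agility.

1. Reopen the videos first. Mark every slide and fall, and score starting latency, turning time and total time individually. Faster completion with more errors suggests loss of control.

2. Revisit the averaging. Keeping the four shortest trials may select slides. Add a comparison of controlled descents only, use two-sided tests, and give the number excluded for each genotype.

3. Examine weight. Repeat the analysis with mutants lying within two standard deviations of the wild-type mean, if enough qualify. Obesity alone is unlikely to explain fast descent in this line.

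4. Divide grip force by body weight. Older mutants can pull harder while being weaker for their size. Add beam slips and climbing frequency as further checks.

5. Confirm the direction locally, since findings differ among laboratories. Place pilot mice head-up on a rough rod 15 mm wide and 80 cm long. Train them one day, and run five trials at least 30 minutes apart the next. Include retesting if the treatment study will involve it.

6. Base the treatment study on rotarod performance or beam slips. Count movement toward wild-type values as rescue, even when that means a slower descent.

7. Size the groups by sex with n = 16σ²/(fΔ)², which gives roughly 80% power at a two-sided alpha of 0.05. Use the pilot standard deviation for σ, the genotype gap for Δ and the expected fraction rescued for f.

If the videos confirm extra errors, revise the summary to say that mutants descended faster with poorer control.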